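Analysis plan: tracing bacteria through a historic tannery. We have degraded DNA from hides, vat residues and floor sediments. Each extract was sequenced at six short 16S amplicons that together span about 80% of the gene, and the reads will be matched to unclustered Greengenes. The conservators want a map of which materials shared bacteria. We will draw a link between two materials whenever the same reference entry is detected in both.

These reads arise from copying selected stretches of the gene, so references differing only elsewhere produce identical data. Even without errors, expect only about 40% of entries to be unique, against roughly a fifth with V4. Extra regions greatly shrink the groups of look-alikes, but most entries remain in one. Before drawing links, we will run in silico PCR on the whole database, group entries matching at all sequenced bases, and count those that amplify and stand alone. Links involving the others will be labelled as shared groups, which may conceal different sequences.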